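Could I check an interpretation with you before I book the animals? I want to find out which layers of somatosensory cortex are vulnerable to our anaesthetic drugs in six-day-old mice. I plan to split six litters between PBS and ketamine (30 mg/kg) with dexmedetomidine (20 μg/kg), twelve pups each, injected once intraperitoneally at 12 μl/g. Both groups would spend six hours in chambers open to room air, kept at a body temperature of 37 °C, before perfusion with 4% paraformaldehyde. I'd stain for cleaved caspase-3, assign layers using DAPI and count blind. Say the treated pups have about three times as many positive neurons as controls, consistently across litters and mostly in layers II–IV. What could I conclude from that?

Room air is what catches my eye, because sedated pups can underventilate, and only your treated group would be at risk. Could hypoxia be doing the killing? It would need to be substantial and sustained. But 30 mg/kg of ketamine is a modest dose for a mouse, the dexmedetomidine dose is low, and both drugs largely spare respiratory drive. You give them once, and neonatal mice tolerate brief dips in oxygen well, so I think that explanation is unlikely. Both groups also share the warming, injection volume and separation from the dam, and six hours is a suitable interval for catching cleaved caspase-3.

So I'd take the result at face value. You could conclude that this combination roughly triples the number of apoptotic neurons in somatosensory cortex at six days of age, measured six hours after dosing, with layers II–IV most affected. Present each layer's density beside its PBS value, include litter in the analysis, and attribute the effect to the two drugs together. I'd book the animals.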